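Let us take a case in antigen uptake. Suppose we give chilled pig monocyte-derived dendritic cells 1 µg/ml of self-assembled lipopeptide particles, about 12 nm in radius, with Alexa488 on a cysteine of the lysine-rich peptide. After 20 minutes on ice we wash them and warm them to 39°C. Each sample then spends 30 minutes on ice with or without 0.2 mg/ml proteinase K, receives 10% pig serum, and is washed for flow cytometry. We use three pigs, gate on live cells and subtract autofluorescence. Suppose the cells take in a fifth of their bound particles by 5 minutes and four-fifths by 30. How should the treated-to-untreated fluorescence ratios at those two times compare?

We start with what the ratio measures. The untreated sample reports surface plus internal dye, while the treated one reports whatever the protease cannot remove. Ice halts uptake during digestion, both samples receive serum, and live gating excludes leaky cells.

Could particles survive stripping? Their lipid tails might lodge in the membrane, and their lysines cling to its negative charge. But the dye sits on the peptide, so cleavage can release it even if the lipid stays behind. Proteinase K cuts broadly, remains active on ice, and can also remove the surface proteins holding particles. At 0.2 mg/ml for 30 minutes, we expect most surface label to go. If, for illustration, a tenth remained, our ratios would be 0.28 and 0.82. Even half remaining would give 0.6 and 0.9, preserving the order. A sample never warmed would measure this floor.

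Could the dye change brightness inside? Alexa488 is essentially insensitive to endosomal pH. Closely packed dyes might brighten as particles break down, but even doubling the internal brightness at 30 minutes would only move 0.8 to about 0.89.

So we expect ratios of roughly 0.2 at 5 minutes and 0.8 at 30 minutes, about a fourfold rise, with any residual surface label mainly lifting the early value.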